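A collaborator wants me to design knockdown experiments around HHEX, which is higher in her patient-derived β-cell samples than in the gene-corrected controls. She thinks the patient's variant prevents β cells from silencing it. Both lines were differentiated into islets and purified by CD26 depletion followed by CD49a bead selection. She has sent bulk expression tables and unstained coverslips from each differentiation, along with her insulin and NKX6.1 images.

I should stain those coverslips for insulin and somatostatin before designing any knockdown. This purification can bring δ cells along with β cells, at something like one cell in six, and δ cells normally express HHEX. If the patient line simply yields more of them, bulk HHEX will rise without any change inside β cells. Her NKX6.1 images cannot settle this, because δ cells appear there only as unidentified negatives. Not every lab finds such carryover, so I have to establish whether her samples have it.

For each differentiation, I will score several hundred well-separated DAPI+ cells. The δ fraction, p, is the number positive for somatostatin alone divided by the total, n. Double-positive cells get their own tally. The 95% counting margin is about 1.96 × √(p(1−p)/n).

Then I will compare p between genotypes and, given enough differentiations, see whether the HHEX difference survives adjustment for it. Finally, I will co-stain HHEX with each hormone. The knockdown plan makes sense if the extra signal lies in insulin-only cells.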